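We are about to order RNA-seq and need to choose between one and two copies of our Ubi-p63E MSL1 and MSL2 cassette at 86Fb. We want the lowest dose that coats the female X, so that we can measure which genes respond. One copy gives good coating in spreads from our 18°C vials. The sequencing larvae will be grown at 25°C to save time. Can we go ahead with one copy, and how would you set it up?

First check that one copy coats the X at 25°C. Your spreads may reflect more protein than the sequencing larvae will have. From this promoter and site, co-expressed MSL1 and MSL2 can be more plentiful at 18°C. Anyone used to GAL4/UAS would expect warming to help, but here it could leave the X partly covered and make responsive genes look unresponsive.

Raise one-copy and two-copy females at both temperatures and stain their chromosomes. The warmer spreads may be less attractive, but they should show coverage.

Blot sibling larvae for both proteins, using the tissue you will sequence, with wild-type males and a twofold dilution series alongside. For each copy number, divide the normalized 18°C signal by the normalized 25°C signal. Across separate rearings, a confidence interval for the log ratio above zero supports a rise in the cold. The evidence for this effect is narrow, and there is no conversion factor to borrow.

Choose the lowest copy number that coats the X at 25°C. Alternatively, keep one copy and grow all sequencing samples, including controls, at 18°C.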